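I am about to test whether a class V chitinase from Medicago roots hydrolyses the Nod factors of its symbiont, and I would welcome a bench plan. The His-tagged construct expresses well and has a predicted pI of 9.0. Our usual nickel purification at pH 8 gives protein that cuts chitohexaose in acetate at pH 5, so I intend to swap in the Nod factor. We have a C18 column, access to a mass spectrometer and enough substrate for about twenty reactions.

Make a new batch before spending that substrate. Simply swapping substrates risks a false negative, and chitohexaose cleavage would give you no warning.

In the morning, extract cold in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole, pH 7.5. Wash with 20 mM imidazole and elute with 600 mM, still at pH 7.5. Straight away, add an equal volume of glycerol and neutralise to pH 7.0 using 500 mM sodium acetate, pH 4.0. Rehearse this on buffer, expecting about 0.47 volumes.

That evening, dilute the gel-quantified enzyme to 0.25 µg/mL in 100 µL of 25 mM potassium phosphate, pH 7.0, with 60 µM Nod factor, 0.5% DMSO and 10 µg/mL BSA. A strong dilution makes dialysis unnecessary. Treat empty-vector material identically.

After 12 hours at 37 °C, extract with n-butanol and look for acylated fragments by C18 separation and mass spectrometry.

This is a starting point with narrow support, so reserve substrate for comparing pH 5, 6 and 7 and for trying more enzyme with an imidazole control.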